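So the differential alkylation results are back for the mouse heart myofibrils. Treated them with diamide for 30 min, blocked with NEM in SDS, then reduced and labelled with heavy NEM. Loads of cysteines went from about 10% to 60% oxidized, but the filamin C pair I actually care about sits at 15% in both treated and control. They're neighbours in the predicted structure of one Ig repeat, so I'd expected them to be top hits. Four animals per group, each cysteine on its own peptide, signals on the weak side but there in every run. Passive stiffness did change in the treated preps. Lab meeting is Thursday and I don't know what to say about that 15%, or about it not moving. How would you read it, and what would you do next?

My reading is that the pair is probably buried in the folded repeat, where diamide reacts poorly however close the cysteines are. The 15% is near your other sites' baseline and could be assay background, from incomplete blocking, oxidation during denaturation or interference with weak signals. A small, stable oxidized population is also possible, but separate peptides can't show that the cysteines bond to each other.

On Thursday, I'd say: "Diamide oxidized many sites but did not detectably change this pair. We haven't established that 15% exceeds background, and these data don't link the pair to the stiffness change." Titin is a likelier explanation for that.

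Check burial and sulfur spacing in the model beforehand, then work in this order:

- Measure the floor by fully reducing a denatured sample before the usual workflow. If it still reads 15%, try 50 mM NEM at pH 7 and targeted acquisition, inspecting the heavy peaks manually.
- Apply diamide to stretched and slack myofibrils, since load may expose the pair. The recombinant repeat, with and without urea, is an easier test of burial. For a positive control, try that repeat overnight in 1 mM CuCl₂ with 0.3% hydrogen peroxide, since copper can help close buried Ig pairs that resist peroxide alone. It may not work for filamin, so check for the bond and overoxidation by mass spectrometry.
- If the signal exceeds background or rises, look for the linked peptide in a nonreduced digest and confirm that DTT removes it. That would be direct evidence for the disulfide.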